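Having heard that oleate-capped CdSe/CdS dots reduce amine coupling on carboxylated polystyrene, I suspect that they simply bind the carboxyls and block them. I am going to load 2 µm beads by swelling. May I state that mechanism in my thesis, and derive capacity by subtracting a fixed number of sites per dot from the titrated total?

No, offer blocking only as a possibility. The dots do accumulate at the surface, and small-amine coupling shrinks by about two-thirds, but swelling itself might alter that surface. The titrated total also grows, so your subtraction has no sound baseline.

Derive capacity from what couples instead. Each N-APPA reporter attached through EDC/sulfo-NHS yields one 2-thiopyridone when the washed beads meet TCEP. At saturation, usable sites therefore equal released molecules, and moles = A₃₄₃ × supernatant litres ÷ 8,000 for a 1 cm path. Measure this on your loaded beads and report it per milligram.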